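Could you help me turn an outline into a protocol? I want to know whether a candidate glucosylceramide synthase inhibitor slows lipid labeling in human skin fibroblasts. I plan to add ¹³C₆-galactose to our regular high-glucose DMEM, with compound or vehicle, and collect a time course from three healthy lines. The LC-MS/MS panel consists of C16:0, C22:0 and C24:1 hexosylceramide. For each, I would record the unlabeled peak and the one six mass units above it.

Your two peaks per lipid are the right ones. Stopping at M+6 causes trouble when fibroblasts are given this tracer and the analyte is lactosylceramide or GM3, because most labeled molecules of those lipids hold two labeled hexoses and appear at M+12. Everything on your panel has just one hexose, so there is no second position to fill. You can proceed as outlined.

1. Seed 12-well plates at 100,000 cells per well, with replicate wells for every line, treatment and harvest time.

2. On the following day, change to fresh DMEM containing 25 mM glucose and 2.5 mM ¹³C₆-galactose. Add the compound or vehicle, keeping the solvent concentration equal across wells.

3. Collect cells at several points between 7 and 38 hours, such as 8, 22 and 30 hours. Harvest treated wells alongside their vehicle partners.

4. Assay protein, take a portion of each sample containing 30–50 µg, add your internal standard and extract the lipids.

5. For each of the three chain lengths, monitor the unlabeled singly charged precursor and a second precursor 6.02 higher. Integrate both over the same retention window.

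6. Convert the M+6 signal to an amount using your calibration, and divide by the milligrams of protein extracted. Also calculate the labeled fraction, which is the M+6 area divided by the sum of the M+0 and M+6 areas.

7. Plot the time course for each line separately. Healthy fibroblast lines synthesize these lipids at different rates, so each should be compared with its own vehicle wells at the same hour.

If M+6 hexosylceramide builds up consistently more slowly in the treated wells across your lines, conclude that the compound slows hexosylceramide labeling.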